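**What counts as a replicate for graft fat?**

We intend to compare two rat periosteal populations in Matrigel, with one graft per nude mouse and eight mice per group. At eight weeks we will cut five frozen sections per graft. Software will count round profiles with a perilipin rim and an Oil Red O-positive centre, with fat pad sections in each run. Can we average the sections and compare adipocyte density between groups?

**Best answer**

Counting round profiles in a mixed tissue can inflate a result, because different things share an outline. In Matrigel grafts, vacuoles that are probably leftover gel pass for marrow fat on H&E, and averaging would preserve that error.

That mistake requires shape to be the only qualification, however. Your objects must contain lipid and carry an adipocyte's droplet protein, so a pocket of gel won't enter the count.

Go ahead with the ordinary analysis. Divide each count by the tissue area examined, and average the five sections to get one value per mouse. Compare the groups with eight replicates each, and report the difference in adipocyte density with its confidence interval.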